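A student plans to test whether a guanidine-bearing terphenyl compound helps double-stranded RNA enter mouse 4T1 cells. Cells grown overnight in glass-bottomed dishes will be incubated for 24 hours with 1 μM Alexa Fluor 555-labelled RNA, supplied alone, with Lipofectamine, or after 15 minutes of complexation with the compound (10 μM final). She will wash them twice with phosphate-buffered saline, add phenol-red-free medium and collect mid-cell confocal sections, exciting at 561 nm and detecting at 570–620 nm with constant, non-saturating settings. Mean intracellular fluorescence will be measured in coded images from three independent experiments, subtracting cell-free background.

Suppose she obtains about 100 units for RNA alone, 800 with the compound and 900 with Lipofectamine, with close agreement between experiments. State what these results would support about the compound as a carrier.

Double-stranded RNA is large and negatively charged, so it enters cells poorly on its own. Guanidinium groups can bind its phosphates and promote association with membranes and uptake. The Alexa Fluor 555 label reports where the RNA goes, while washing removes free material and mid-cell confocal sections help separate internal signal from surface binding. With constant, non-saturating settings, intensity is a reasonable relative measure of internalised label.

Subtracting cell-free background removes the contribution of the medium, but leaves cellular autofluorescence, so some of the 100 units for RNA alone may come from the cells themselves. Could this alter the conclusion? Autofluorescence is generally weak with 561 nm excitation, and the same cells are used in every group. Even if it accounted for all 100 units, the compound would still add 700 units and Lipofectamine 800. Removing a shared background would only increase the fold enhancement: if it were 50 units, for example, the compound's effect would rise from 8-fold to 15-fold. A simple terphenyl absorbs in the ultraviolet, so the compound itself should not contribute appreciably in this channel. Autofluorescence therefore cannot explain the difference between the groups.

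The results support the conclusion that **the compound is an effective carrier of double-stranded RNA into 4T1 cells** under these conditions. At 10 μM, it gives about eight times the intracellular fluorescence of RNA alone after 24 hours, and roughly 90% of the signal obtained with Lipofectamine. Coded images and close agreement across three independent experiments make this a credible comparison. The measurement concerns uptake, with release into the cytosol and gene silencing being separate questions. As a promoter of RNA uptake, the compound performs comparably to the standard transfection reagent.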